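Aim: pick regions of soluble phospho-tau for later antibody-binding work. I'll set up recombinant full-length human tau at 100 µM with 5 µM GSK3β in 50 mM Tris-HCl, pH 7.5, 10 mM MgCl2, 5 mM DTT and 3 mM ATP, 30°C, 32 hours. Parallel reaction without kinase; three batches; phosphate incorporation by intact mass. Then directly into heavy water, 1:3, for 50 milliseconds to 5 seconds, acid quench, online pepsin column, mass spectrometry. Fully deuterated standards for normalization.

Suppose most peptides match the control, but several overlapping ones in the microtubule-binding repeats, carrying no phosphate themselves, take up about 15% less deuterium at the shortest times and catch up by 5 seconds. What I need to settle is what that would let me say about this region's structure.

This would support saying that phosphorylation makes this part of the repeats modestly more protected while leaving it highly dynamic. Its amides spend somewhat more time hydrogen-bonded or shielded, as expected for transient structure or contacts. It would not indicate a stable fold or identify a contact partner.

The overlapping peptides localize the effect, provided it holds across the three batches. They carry no phosphate, so the same chemical sequences are being compared, and a direct effect of a neighbouring phosphate on intrinsic exchange is unlikely. Most other peptides match the control, which argues against a general difference in pH or labelling. The fully deuterated standards account for back-exchange.

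Could 32 hours at 100 µM have produced aggregates, given that the repeats form the core of tau fibrils? For that to explain the result, roughly 15% or more of the protein would have to be sequestered. Amides in such a core stay protected for minutes to hours or longer, so the deficit would persist at 5 seconds, and would grow in absolute terms as the control filled up. Here it disappears. Essentially the whole measured population exchanges within seconds, so stable aggregates do not account for the difference. Full-length tau is also very soluble, and there is no inducer such as heparin in the mixture. Exchange reports protection without identifying what supplies the fleeting contacts, so the wording should stay at that level.

For the record, I can write: "GSK3β phosphorylation produces modest, transient protection in the microtubule-binding repeats, away from the modified residues, consistent with a shift in the conformational ensemble of soluble tau."

This region is worth taking into the antibody work. Its epitopes should remain available, though binding may be altered, so I'll compare phosphorylated and control tau there, using an unchanged region as the reference.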